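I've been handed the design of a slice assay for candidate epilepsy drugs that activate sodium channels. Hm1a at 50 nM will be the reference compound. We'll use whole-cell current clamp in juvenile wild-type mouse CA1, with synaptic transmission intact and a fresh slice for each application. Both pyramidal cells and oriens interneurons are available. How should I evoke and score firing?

Carryover in the tissue is the familiar hazard of a screen, but using each slice once removes it.

The open choice is where to feed in the test signal, and that determines which effects the screen can find. An assay that enters downstream of an amplifying process tends to overlook agents acting on it. My habit would be one-second somatic steps, which probably bypass amplification in the dendrites. Those can miss even Hm1a, leaving me with a silent reference and perhaps with useful candidates rejected.

I'll therefore evoke spikes through the Schaffer collaterals, close to threshold, where a few millivolts matter. Cells will sit near −60 mV with at most 50 pA of holding current. For each, I'll establish four to six spikes per ten shocks at 1 Hz, then retain that intensity throughout treatment. The score will be the group change in spike probability against time-matched vehicle.

The candidates may behave differently, so I'll validate the assay with Hm1a first. Vehicle must be my negative control, because the reference should raise spike probability in pyramidal cells along with oriens interneurons, even though inhibition is operating.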